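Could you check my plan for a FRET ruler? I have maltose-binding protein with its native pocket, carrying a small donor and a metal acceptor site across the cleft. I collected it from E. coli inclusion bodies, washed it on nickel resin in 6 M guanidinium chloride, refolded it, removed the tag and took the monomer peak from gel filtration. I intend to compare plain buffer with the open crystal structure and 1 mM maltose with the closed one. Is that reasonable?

Yes, go ahead. That assignment can fail when the protein is purified folded from mammalian cells, because it can arrive already closed, apparently around a host ligand that survives washing. The remedy there is a weakened pocket, W340A, with 10 mM maltose. Your protein was washed while unfolded in guanidinium, so it had no pocket in which to carry a ligand through. You need no mutation.

1. Keep your two conditions. With a Kd near 2 µM, occupancy = [L]/(Kd + [L]) exceeds 99% at 1 mM maltose.
2. In each condition, measure donor fluorescence with and without acceptor, and call that ratio Q. Repeat with a construct lacking the acceptor site, and calculate E = 1 − Q/Q(control).
3. Run the routine titration. Efficiency should rise to a plateau by roughly the predicted amount, which also confirms successful refolding.
4. Convert with r = R₀(1/E − 1)^(1/6), and compare buffer with the open structure and maltose with the closed one.

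A modestly compressed distance change is normal, because a spread of probe positions flattens the response.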